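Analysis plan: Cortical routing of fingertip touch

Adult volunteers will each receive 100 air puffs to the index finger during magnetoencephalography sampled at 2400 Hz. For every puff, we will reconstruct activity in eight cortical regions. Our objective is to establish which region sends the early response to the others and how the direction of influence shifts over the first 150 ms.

We will estimate one General Linear Kalman Filter model per puff, using adaptation constants of 0.02, and average squared partial directed coherence afterward. We accept the resulting lag because estimating from all puffs simultaneously at this rate risks overfitting that conceals the sender. Any simultaneous estimate will use data antialiased and reduced to 480 Hz, with one fifth as many lags.

Fit statistics cannot detect this failure, so acceptance will depend on primary somatosensory cortex leading early outflow. Because these settings are unproven for magnetoencephalography, sensitivity analyses will vary the order and constants.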